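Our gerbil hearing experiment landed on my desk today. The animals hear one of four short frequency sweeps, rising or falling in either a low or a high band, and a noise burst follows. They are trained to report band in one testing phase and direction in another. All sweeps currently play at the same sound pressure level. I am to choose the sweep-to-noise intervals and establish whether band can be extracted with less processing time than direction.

A quick comparison could credit band with faster processing when the gerbils had merely learned that hearing only noise means "high". Equal sound pressure does not ensure equal audibility. If the noise hides the high sweeps better, missing one gives away its band but not its direction. Tuning average performance would leave that clue intact.

So I need a detection task first, with noise alone on half the trials and all four sweeps shuffled across intervals from undetectable to obvious. Using the shared noise-only trials, I will calculate z(hit rate) − z(false-alarm rate) for each animal, sweep and interval, and bootstrap its uncertainty.

The crucial step is adjusting each sweep's level until these d′ values agree at intermediate intervals, then confirming that with fresh trials. Those levels stay unchanged in both phases, with common intervals that keep both off floor and ceiling.

I am borrowing a largely untested idea from vision, so I will keep detection sessions running and see whether errors concentrate on particular sweeps. Direction may still require different acoustic information.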